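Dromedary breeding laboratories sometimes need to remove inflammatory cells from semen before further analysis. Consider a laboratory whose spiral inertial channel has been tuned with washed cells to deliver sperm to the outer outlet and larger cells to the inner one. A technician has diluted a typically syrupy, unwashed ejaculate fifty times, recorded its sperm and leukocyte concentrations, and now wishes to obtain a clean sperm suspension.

Plan four successive passes, keeping only the outer fraction and starting with enough liquid to remain above the dead volume after four halvings. Dilution alone is unreliable: viscous semen can redirect most leukocyte-sized particles into an otherwise normal sperm stream. The initial one or two passes largely condition the suspension, seemingly by eliminating gel-like material, so purity improves late.

Because this behavior is not established for camels, follow fluorescent 10-µm beads and real leukocytes through every pass. Should inner-wall focusing fail to reappear, use greater dilution or a preliminary wash.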